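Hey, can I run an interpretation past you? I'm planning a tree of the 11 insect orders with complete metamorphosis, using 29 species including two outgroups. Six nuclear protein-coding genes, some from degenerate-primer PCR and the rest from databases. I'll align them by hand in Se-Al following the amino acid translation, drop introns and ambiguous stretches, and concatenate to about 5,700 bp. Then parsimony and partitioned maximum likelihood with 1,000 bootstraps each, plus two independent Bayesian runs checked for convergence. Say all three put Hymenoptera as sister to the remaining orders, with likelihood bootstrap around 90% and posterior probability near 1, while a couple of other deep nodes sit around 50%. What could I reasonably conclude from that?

It helps to ask what each step could add besides ancestral signal. Degenerate primers can amplify a paralogue or contaminant, and database entries can be mislabelled. Primer sequence left on the reads can also make your PCR-derived taxa look alike. But primer ends are short and easily trimmed, and a wrong sequence usually misplaces one species in one gene. Moving a whole order would take a consistent error, which is unlikely and should show up in individual gene trees.

Hand alignment could create false matches, while trimming could leave fast-evolving sites behind. Following the translation preserves codons, though, and dropping introns and ambiguous stretches removes the worst material. The remaining mistakes would have to favour the same wrong grouping repeatedly, whereas scattered errors mostly lower support. Saturated third positions deserve more attention, because they make up about a third of your matrix and can share compositional biases. Partitioning by codon position limits their influence by accounting for their high rate, although it doesn't correct composition. A rerun without them, or on amino acids, is a cheap check.

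Finally, the first split depends on the root, and two outgroups could attach to a long ingroup branch by mistake. That would be worrying if Hymenoptera were unusually divergent or the position changed between methods, but nothing you describe suggests either. Agreement is reassuring, even though all three methods use the same data.

You could reasonably conclude that these genes give good support for Hymenoptera as sister to all other sampled holometabolous orders. The relevant value is the support for the branch uniting those other ten orders, and I'd emphasise the 90% bootstrap, since posteriors tend to run high. Report the nodes near 50% as unresolved. They don't undermine this result, because the remaining orders can clearly belong together while their internal branching stays uncertain.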